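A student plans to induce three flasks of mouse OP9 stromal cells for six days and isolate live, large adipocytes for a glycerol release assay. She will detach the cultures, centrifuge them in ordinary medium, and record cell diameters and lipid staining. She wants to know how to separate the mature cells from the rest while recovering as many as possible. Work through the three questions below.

Question 1. Where will her adipocytes be after centrifugation?

They will be in the pellet, among cells of all stages spanning about 7–40 µm. Waiting will not produce a floating layer. Skimming the tube and discarding the bottom, as for adipose tissue, would throw her adipocytes away. Some other cultures, including C3H10T1/2, do yield floating adipocytes, and the difference is unexplained.

Question 2. What should she do before committing all three flasks?

She should reserve a thoroughly mixed aliquot, spin another small portion normally, and examine its surface, supernatant and pellet for nucleated cells rich in lipid. Counts and diameters from the unspun aliquot will expose losses. Because many small OP9 cells take up lipid stain, she should read maturity from size and droplet appearance together.

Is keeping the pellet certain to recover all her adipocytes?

No. Six-day OP9 adipocytes pellet, but that observation is qualitative and does not promise complete recovery. Her comparison with unspun cells tests that. Longer induction or a denser medium would need a fresh check.

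Question 3. How should she separate out the large cells?

She should use deterministic lateral displacement, which moves them sideways through an array of tiny posts. Roughly speaking, she can expect to lose less than one in ten, whereas fluorescence sorting with a 100 µm nozzle at 10 psi loses about one in two.

A finished gap of 42 µm, designed as 36.7 µm, with a one-fifteenth row shift gives a 19 µm cutoff and high purity by size. She should calibrate the custom chip with her cells and supply them filtered and stirred in medium with 16% Optiprep. Viability falls modestly over three hours, much as it does in cells left waiting, and the output is diluted around fortyfold.

She should therefore keep the pellet, sort it by size, and gently spin the large-cell output to concentrate it for the assay.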